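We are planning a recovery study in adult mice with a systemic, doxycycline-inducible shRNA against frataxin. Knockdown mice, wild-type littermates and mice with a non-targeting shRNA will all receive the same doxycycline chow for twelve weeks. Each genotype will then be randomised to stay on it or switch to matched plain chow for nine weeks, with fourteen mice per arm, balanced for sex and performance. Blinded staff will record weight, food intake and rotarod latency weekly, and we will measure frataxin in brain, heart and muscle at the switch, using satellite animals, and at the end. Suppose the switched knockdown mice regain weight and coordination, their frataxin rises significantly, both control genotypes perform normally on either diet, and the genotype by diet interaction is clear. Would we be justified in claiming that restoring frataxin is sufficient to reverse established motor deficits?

Randomising after twelve weeks, with weekly measurements on either side, lets you distinguish real recovery from merely halted decline. Practice on the rotarod is shared by the knockdown mice that stay on doxycycline, blinding protects the scoring, and the satellites establish that frataxin was low at the switch. Better general health could contribute to latency, but I would believe that motor performance had recovered.

Attributing that recovery is harder, because changing the chow both restores frataxin and removes a drug. Your control genotypes show that doxycycline is tolerated by mice with normal frataxin, and for many target genes that would settle it. But doxycycline also inhibits mitochondrial ribosomes, which make core respiratory chain subunits, and frataxin is needed to build the iron-sulphur clusters of that same chain. Healthy mitochondria may have enough reserve to absorb a burden that deficient ones cannot, though labs have reported mixed results on whether doxycycline does such selective harm. None of your controls has low frataxin, so none can reveal that vulnerability.

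Suppose the motor deficit arises from the two insults together. Withdrawing the drug could then improve coordination and weight even if the returning frataxin contributed little. Both control genotypes would remain normal, frataxin would rise significantly, and the genotype by diet interaction would be clear. You would obtain every result you describe. Food intake records cannot separate these explanations, and timing is unlikely to, since drug clearance and frataxin recovery overlap and you measure the protein only at the ends of that period.

I think restored frataxin probably does account for much of the improvement, and I do not know that your dose burdens these mitochondria appreciably. Sufficiency, however, means that restoring it works without the accompanying change, and no arm tests that. It would take restoration while doxycycline continues, for example with an shRNA-resistant frataxin vector given at twelve weeks and compared with an empty vector.

Run the study, but report that established deficits are reversible on doxycycline withdrawal, accompanied by frataxin recovery. Reserve the word sufficient until you have that rescue on continued drug.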